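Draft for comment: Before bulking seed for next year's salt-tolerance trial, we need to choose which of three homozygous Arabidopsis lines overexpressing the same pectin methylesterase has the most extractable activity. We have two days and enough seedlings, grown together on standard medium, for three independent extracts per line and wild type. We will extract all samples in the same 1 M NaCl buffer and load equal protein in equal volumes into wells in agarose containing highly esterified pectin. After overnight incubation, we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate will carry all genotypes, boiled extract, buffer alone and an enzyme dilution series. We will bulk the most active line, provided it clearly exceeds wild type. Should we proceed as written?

Pectin methylesterase is largely held in the cell wall by ionic interactions, so the first possible loss is into the discarded debris. Extraction with 1 M NaCl is the usual way to release it. Native isoforms and inhibitor proteins may come along, but wild type grown alongside shows the background, and any inhibition that persists is part of the extractable activity being compared.

The salt then enters the wells with the enzyme. It can alter both catalysis and binding to pectin, which would matter if the lines received different amounts. Here they share one buffer and are loaded at equal protein in equal volumes, so salt should spread similarly from each well. All three lines also express the same enzyme, leaving little reason for differences in mobility or pH preference to reorder them.

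Overnight, the enzyme diffuses outward and exposes carboxyl groups on the pectin. The highly esterified substrate keeps background staining low. Pectin carried in with the extract could bind ruthenium red too, but would also appear with boiled extract, while buffer alone would reveal a salt artefact.

Halo diameter grows roughly with the logarithm of activity, so strong lines may look closer together than they are. The dilution series shows that response and any flattening, and having every genotype on every plate keeps plate differences out of the ranking. Three independent extracts should expose a substantial difference. If two lines are too close to separate, choosing either costs little.

Finally, activity on standard medium need not predict salt tolerance, but that is the question for next year's trial. The present choice concerns only extractable activity, and homozygous lines will not segregate for the transgene during bulking.

None of these possibilities is likely to change the selection, and the overnight assay fits the two days available. The work can proceed as written with good confidence, bulking the most active line provided it clearly exceeds wild type.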